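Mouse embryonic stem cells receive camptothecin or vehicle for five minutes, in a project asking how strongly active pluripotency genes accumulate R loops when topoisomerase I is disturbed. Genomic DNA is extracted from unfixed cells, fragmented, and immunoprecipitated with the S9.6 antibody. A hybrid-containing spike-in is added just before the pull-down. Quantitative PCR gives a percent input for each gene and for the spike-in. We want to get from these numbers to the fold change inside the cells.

The usual approach is to lyse instantly in SDS and divide treated signal by vehicle signal. Its flaw is the assumption that hybrids survive extraction equally well in both.

Let H be the hybrid level in cells, s the fraction surviving extraction, and e the pull-down efficiency. A gene's percent input is proportional to H × s × e. The spike-in experiences only e, so dividing by its percent input leaves a quantity proportional to H × s. Therefore:

Measured fold change = true fold change × (s in treated cells / s in vehicle cells).

Camptothecin traps Top1 on cleaved DNA near the induced hybrids. SDS denatures it there, leaving permanent nicks that probably allow the hybrids to unwind. Vehicle cells carry few such complexes, so the survival ratio falls below one. If it were one half, a true doubling would read as no change. An RNase H control tests specificity and supplies no estimate of s.

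The survival ratio must therefore be brought toward one at the bench. Because trapping is reversible, living cells can do this by resealing their DNA.

1. End the pulse by aspirating and rinsing with warm PBS.
2. Incubate in drug-free medium at 37°C for 15 minutes, identically for all samples.
3. Aspirate, add room-temperature SDS/proteinase K buffer, and scrape.
4. Extract, add the spike-in, and immunoprecipitate.
5. Calculate N = gene percent input / spike-in percent input. Report N(treated) / N(vehicle) with the pulse and recovery times.

Fifteen minutes is a starting value borrowed from human cancer lines. Check that it gives larger gains than instant lysis, and that Top1-linked DNA, measured by potassium-SDS precipitation without proteinase K, returns near baseline. Choose the shortest wait that achieves this, since H itself may drift. To establish that the gain existed before washout, crosslink at the end of the pulse and perform ChIP for catalytically inactive RNase H1.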